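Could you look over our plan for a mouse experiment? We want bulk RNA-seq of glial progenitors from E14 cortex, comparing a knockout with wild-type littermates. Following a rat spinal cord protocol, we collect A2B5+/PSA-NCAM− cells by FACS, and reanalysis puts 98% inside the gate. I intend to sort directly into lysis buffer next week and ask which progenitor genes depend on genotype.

Before committing those litters, stain freshly sorted cells of each genotype for βIII-tubulin. Reanalysis only confirms the sorting markers. In E15 rat dorsal telencephalon, postmitotic neurons make up nearly 80% of that gate, so narrowing it achieves little. If mice are similar, a change in neuron number could masquerade as altered progenitor expression.

Should neurons be absent, lyse as planned. Otherwise, take advantage of their poor survival and weak attachment in progenitor culture:

1. Seed onto fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF.
2. Maintain at 37°C for about seven days with two passages, discarding floating cells. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would favor neurons.
3. Restain a sister well, aiming for no βIII-tubulin+ cells among 300.
4. Rinse and harvest both genotypes at matching times and passage numbers.

This approach rests on limited rat evidence, so pilot it and confirm that your surviving cells differentiate into oligodendrocytes and astrocytes but not neurons. Any genotype effect will describe culture-expanded cells.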